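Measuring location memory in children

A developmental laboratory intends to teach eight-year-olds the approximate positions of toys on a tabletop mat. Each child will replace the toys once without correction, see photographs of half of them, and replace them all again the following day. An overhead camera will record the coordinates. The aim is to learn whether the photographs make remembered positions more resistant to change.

Young adults who learn screen locations loosely put about three quarters of their next-day responses nearer their own uncorrected answers than the targets. That finding does not automatically extend to children on a mat, so the analysis should include a check.

Remove wild first-day guesses and match photographed and unphotographed toys on first-day error. Then obtain two straight-line distances for each second-day placement. Drift runs to the child's own earlier placement, and error runs to the taught position. Change in error cannot substitute for drift, because a toy can move a long way around its target while remaining equally far from it.

Before examining the effect of the photographs, pool all retained toys and compare each child's mean drift with their mean error. If drift is clearly lower in most children, their offsets persist. Assess stability with drift, and give error too, since consistent placements may be incorrect. If it is not, noisy first answers or later guessing could be masking offsets, so keep error as the main outcome and report drift as well.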